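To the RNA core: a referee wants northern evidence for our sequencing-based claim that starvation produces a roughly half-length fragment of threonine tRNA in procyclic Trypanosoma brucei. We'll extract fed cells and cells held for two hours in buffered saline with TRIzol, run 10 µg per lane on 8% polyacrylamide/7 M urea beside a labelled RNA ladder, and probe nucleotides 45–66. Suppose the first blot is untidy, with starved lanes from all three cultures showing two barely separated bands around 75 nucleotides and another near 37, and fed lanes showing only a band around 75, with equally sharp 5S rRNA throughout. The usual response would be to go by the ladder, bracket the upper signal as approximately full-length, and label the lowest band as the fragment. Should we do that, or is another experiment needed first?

A northern band reports an RNA that pairs with the probe and migrates to a given position, so the issue is whether anything other than a threonine tRNA fragment would plausibly appear near 37 nucleotides only after starvation. A 3′ half produced by cleavage in the anticodon loop would be about that long and would contain all of positions 45 to 66, so both size and probe fit.

Breakage during extraction could give a short band. However, TRIzol inactivates nucleases rapidly, the 5S rRNA is equally sharp throughout, and the product is discrete, present in all three starved cultures and absent from fed cells handled the same way. Intact 5S cannot exclude every selective cleavage, but nothing here points to a handling artefact. Unequal loading is also a poor explanation when the parent tRNA and 5S are visible in both conditions. Cross-hybridisation deserves thought because the probe covers the partly conserved T arm, but the sequencing has independently identified a threonine fragment of this size, and the blot is being asked to corroborate it by a method free of ligation and reverse transcription biases.

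The upper doublet could reflect trimming of the CCA end, a difference in modification, or residual aminoacylation, although an ordinary alkaline urea gel preserves charging poorly. The blot cannot distinguish these, and the bands should not be assigned to any of them. Yet each possibility concerns an essentially full-length tRNA shifted by the equivalent of a few nucleotides. None would move it from 75 to 37, and a folded conformer is an unlikely source of so large a shift in 7 M urea, particularly in starved samples alone. Modest differences between the migration of the ladder and modified tRNA are likewise harmless to a claim of roughly half length. Resolving the doublet might be interesting, but no likely outcome would change the reply to the referee.

The usual response is therefore right, with high confidence, and no further experiment is needed first. The figure should go by the ladder, bracket both upper bands as approximately full-length tRNA, and label the band near 37 nucleotides as the starvation-induced fragment.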